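Cell signalling assays are used to ask whether the protease matriptase must be cleaved to work. When its partner prostasin is supplied in solution, an uncleavable mutant appears inactive, although normal matriptase responds. With prostasin tethered to the membrane, the mutant works, probably because the weaker enzyme needs its partner close by.

In general, a convenient soluble reagent can satisfy some partners while failing others that are just as real.

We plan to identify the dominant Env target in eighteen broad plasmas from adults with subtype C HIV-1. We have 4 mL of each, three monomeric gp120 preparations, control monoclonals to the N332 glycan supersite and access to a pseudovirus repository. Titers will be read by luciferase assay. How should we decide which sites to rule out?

Elimination by gp120 adsorption would rest on a molecule freed from its normal neighbours, and so overlook any partner that needs them. The monomer resembles dissolved prostasin, the control monoclonals resemble normal matriptase, and some plasma antibodies may resemble the mutant. N332 responses would be undercounted, inflating the apex, interface and gp41 totals. Tethering gp120 is no answer, however, because the missing feature may be trimer structure or native glycans.

Never dismiss N332 because depletion is slight. That can happen in around half of dependent broad plasmas, though other laboratories' experience is mixed.

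1. Adsorb for three or four rounds, separately using gp120 from several neutralized strains.
2. Regardless of outcome, test single and double N332-supersite glycan knockouts, alongside apex mutants.
3. Look for ID50 losses above twofold in more than three backgrounds, preferably across subtypes.
4. Compare the assays for each plasma to check for local disagreement, and let consistent knockout losses override failed adsorption.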